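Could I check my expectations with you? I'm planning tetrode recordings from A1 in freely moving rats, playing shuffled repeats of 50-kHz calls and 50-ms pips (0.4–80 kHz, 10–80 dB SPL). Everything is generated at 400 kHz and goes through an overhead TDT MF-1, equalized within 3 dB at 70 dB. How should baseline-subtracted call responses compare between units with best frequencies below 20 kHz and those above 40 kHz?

It helps to follow the sound from the file to the spike count. Sampling at 400 kHz comfortably represents both the calls and your highest pips, so nothing important is lost there. At the speaker, some energy can turn into distortion, which equalization does not test. Harmonics of a 50-kHz call land at 100 kHz and above, beyond useful rat hearing. Low-frequency difference tones need simultaneous strong components, which these nearly pure whistles mostly lack. To erase your contrast, stray sound would have to drive low-frequency units about as well as the call drives matched ones, which is unlikely with products that are probably several tens of decibels down.

Harmonics of the 80-dB pips could broaden the top of a tuning curve. However, your series extends to 10 dB, and best frequencies supported by the quieter levels should rarely land in the wrong group.

Between speaker and ear, air absorbs roughly 1–2 dB per metre at 50 kHz, while beaming and head orientation can cost 10 dB or more. That adds variability, but shuffling spreads it across stimuli, and moderately loud calls should remain above threshold. In the cochlea, the calls excite the basal region, more than an octave above your low group's best frequencies. Baseline subtraction then removes spontaneous firing while preserving that difference in drive.

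You should expect larger average call responses in units tuned above 40 kHz, especially those near the calls' own frequencies. Most units below 20 kHz should respond weakly or not at all, although some broadly tuned ones will be excited and others suppressed.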